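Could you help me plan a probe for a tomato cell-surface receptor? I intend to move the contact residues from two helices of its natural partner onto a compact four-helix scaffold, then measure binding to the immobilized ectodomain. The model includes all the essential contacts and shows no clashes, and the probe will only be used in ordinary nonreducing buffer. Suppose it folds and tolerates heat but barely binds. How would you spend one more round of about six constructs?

The usual move is to reinforce the region around the motif, or pick the most heat-resistant variant, and assume that the other end of the protein has no bearing on affinity. That can throw away your best construct. In a designed three-helix bundle, a disulfide far from the motif can increase apparent affinity more than tenfold and surpass nearby ones, even though the parent already melts near 70°C. A design can also stay helical at 90°C and fail to bind. The distant benefit is known for one pair in that three-helix setting, so on your scaffold it earns a test alongside other sites.

First, search the model for residue pairs that could form a disulfide, with beta carbons roughly 4 Å apart and reasonable geometry. Leave all receptor contacts intact.

Second, give each of your six constructs a single pair, which limits mispairing. Placement matters most. Reserve one construct for a scaffold-only link between the far ends of the two helices that carry the motif. Distribute the rest beside the motif, through the middle and elsewhere in the bundle.

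Third, allow the bonds to form, isolate each monomer by size exclusion, and verify it on a non-reducing gel. A covalent dimer might grip two immobilized receptors and look deceptively tight.

Fourth, run a concentration series for all six, the parent and the natural partner. Include any variant you regard as merely a stabilizer. If the natural partner does not bind, fix the assay before judging your designs. A useful rescue may still be much weaker than this control.

Fifth, if nothing beats the parent, check bond formation by a free-thiol assay or intact mass, then move to other sites or redesign.

Finally, measure the best variant in solution before reporting its affinity. If its advantage vanishes, rerank the set in solution. Build your probe from the tightest confirmed monomer.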